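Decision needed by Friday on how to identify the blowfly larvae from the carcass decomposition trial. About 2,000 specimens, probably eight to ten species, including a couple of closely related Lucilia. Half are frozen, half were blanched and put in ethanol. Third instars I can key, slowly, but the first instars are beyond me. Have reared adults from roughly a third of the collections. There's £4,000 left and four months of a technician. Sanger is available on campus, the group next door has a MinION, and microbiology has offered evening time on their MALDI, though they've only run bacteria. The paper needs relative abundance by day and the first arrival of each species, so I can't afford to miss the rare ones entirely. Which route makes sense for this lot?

I'd barcode them individually with COI on the MinION. It works for every instar and both preservation methods, and doing all 2,000 avoids losing rare species through subsampling. Sanger for everything would probably exceed your budget, while MALDI would need a new library covering species, age and preservation.

Use HotSHOT extraction on a sliver of tissue, or whole punctured first instars, then amplify the 658 bp barcode with tagged primers so that each larva is traceable. Include a blank per plate, pool the products and call barcodes with ONTbarcoder. Allow roughly £3,000 for primers, PCR, library preparation and two flow cells, and confirm prices before Friday. Four months should be enough.

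Start with one plate covering both preservatives, first instars and your identified adults, checking a few by Sanger. The main thing to establish is whether your Lucilia separate. COI generally distinguishes sericata from the caesar group, but caesar and illustris can share haplotypes, and sericata and cuprina can need a nuclear marker. If yours remain unresolved, report the pair together, with reared males as supporting evidence.

Process the earliest collections first and repeat failures, since losing tiny larvae would bias arrival dates. If money tightens, key the third instars and barcode the younger ones, plus any doubtful specimens.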